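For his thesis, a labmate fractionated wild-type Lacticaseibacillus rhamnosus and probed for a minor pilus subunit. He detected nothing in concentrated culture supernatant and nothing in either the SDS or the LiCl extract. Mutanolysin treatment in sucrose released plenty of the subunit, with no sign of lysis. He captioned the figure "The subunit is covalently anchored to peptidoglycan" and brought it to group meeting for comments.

We told him that the figure supports only tight association with the wall. A subunit can stay out of the supernatant, withstand both reagents and appear in the digest even when the cell makes no sortase, since destroying the wall also releases whatever was clinging to it or caught inside.

Our main request was a parallel fractionation of a strain with both housekeeping and pilus sortases deleted, or of a mutant in the subunit's sorting motif. He should keep both washes, which remove different proteins, and match loading by optical density multiplied by volume. A subunit deletion would validate his antibody, and a known non-covalently bound protein would validate the washes.

Redistribution toward the supernatant or washes would justify "sortase-dependent" or "motif-dependent," even with a strong wall band remaining. Identical patterns would be inconclusive. He would then need to see whether the subunit stays on purified walls boiled in SDS, or identify the linkage by mass spectrometry. He changed the caption to "The subunit is tightly associated with the cell wall."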